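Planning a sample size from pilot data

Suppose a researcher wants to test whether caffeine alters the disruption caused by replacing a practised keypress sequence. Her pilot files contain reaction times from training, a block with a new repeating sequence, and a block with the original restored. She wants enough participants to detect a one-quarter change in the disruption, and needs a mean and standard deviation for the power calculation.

Both inputs depend on scoring. Adaptation begins within two or three repetitions, and readjustment takes about as long, so contrasting entire blocks probably understates the disruption.

She should plot each repetition, then calculate each person's median correct time over two prespecified opening transfer repetitions minus their end-of-training median. Later adaptation and recovery are separate outcomes. A quarter of the mean initial cost is her target difference, paired with that score's own standard deviation, since short windows are noisier. The window is provisional, and a flat pilot transfer curve would favour whole-block scoring.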